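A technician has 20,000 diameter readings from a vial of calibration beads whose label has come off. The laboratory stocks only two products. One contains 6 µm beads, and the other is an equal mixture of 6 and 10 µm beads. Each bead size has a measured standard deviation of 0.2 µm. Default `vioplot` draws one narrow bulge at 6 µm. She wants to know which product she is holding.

Each reading is a nominal diameter plus roughly Gaussian scatter of spread σ. Smoothing with Gaussian bandwidth h adds variance, giving spread √(σ² + h²). Two equal groups therefore show separate peaks when their distance exceeds 2√(σ² + h²). Near 2.5σ, modest smoothing erases the valley, so a single bulge would need a dip test. Here the distance would be 4 µm, or 20σ. Merging would require h near 2 µm and would leave a broad bulge at 8 µm. She can read the plot as usual: the vial holds the 6 µm product.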